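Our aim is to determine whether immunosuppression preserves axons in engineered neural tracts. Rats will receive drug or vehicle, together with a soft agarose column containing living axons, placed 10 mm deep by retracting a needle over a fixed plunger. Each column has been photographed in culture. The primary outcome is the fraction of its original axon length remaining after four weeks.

Length loss can be read as degeneration only if grafts arrive intact, and tissue entering an open needle can compact them during descent. Both groups will therefore use needles covered by snug polymer sheaths, heat-sealed at the tip, with three lengthwise slits through the seal. At depth, we will secure the needle, pull the sheath until it tears, and retract both while the plunger stays still. Because supporting evidence is slight, we will first verify axon length against culture photographs in cleared thick slabs from a few rats euthanised immediately.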